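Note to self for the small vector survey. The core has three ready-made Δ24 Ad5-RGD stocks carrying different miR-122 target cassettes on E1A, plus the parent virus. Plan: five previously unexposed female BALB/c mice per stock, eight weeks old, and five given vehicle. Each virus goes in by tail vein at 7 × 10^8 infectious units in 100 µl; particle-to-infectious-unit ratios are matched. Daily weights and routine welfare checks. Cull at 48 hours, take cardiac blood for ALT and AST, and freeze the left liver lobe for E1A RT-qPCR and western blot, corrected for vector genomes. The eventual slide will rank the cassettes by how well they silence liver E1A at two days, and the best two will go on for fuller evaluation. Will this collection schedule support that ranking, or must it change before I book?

We need E1A to be measurable at 48 hours, and we need the animals to reach that time in comparable condition. Mice support human adenovirus replication poorly, but that does not prevent early gene expression. Intravenous Ad5 enters hepatocytes efficiently, the RGD insertion does not abolish that, and Δ24 removes Rb binding while leaving E1A expressed. The parent should therefore give us a clear reference signal. Nor must we wait for silencing to develop, because miR-122 is already abundant in adult liver and can act on the first transcripts.

Could toxicity take out the parent group before collection? Unrestricted E1A can cause serious hepatitis. If we assume a typical 10 to 30 particles per infectious unit, we are giving about 7 × 10^9 to 2 × 10^10 particles. That may well raise ALT and AST, but deaths within two days would generally require a higher dose. A week of follow-up would be more worrying. Here we cull early and already have daily weights and welfare checks.

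Could unequal delivery masquerade as silencing? Tail vein injections vary, but correcting for vector genomes addresses that, and the matched particle ratios give each group the same capsid load. Using the same lobe limits sampling differences. Immune clearance is also unlikely to reorder the groups, since these mice are previously unexposed and two days is too soon for a substantial adaptive response.

Finally, we might wonder whether one time point is enough. It would not establish durability or later safety, but our slide claims only silencing at two days, and we measure both RNA and protein then. Five mice per group may not separate two very effective cassettes, but a near tie is an acceptable result in a survey that sends two forward for fuller evaluation.

I am fairly confident that the schedule supports the ranking we want. We can book it as written.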